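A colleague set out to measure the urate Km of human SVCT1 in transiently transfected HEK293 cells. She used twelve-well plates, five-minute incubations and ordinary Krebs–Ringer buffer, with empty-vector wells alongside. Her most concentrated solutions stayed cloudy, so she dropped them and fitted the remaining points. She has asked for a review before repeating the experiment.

Repeat the series at pH 10, where 1.5 mM urate is workable. Expect roughly full SVCT1 activity over five minutes. Deducting for dianion formation and alkaline stress can underestimate uptake more than twofold.

Because the supporting evidence is limited, first confirm that mock-subtracted uptake of 10 µM tracer is similar at pH 7.4 and pH 10, with sodium matched and cells intact. Use 20 mM CAPS for the alkaline buffer. If uptake holds, fit the extended curve and report pH 10 constants. If it changes substantially, report neutral clearance instead.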